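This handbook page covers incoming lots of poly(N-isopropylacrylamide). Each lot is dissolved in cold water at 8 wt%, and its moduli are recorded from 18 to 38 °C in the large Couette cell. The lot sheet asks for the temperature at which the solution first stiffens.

1. Ramp at 0.2, 0.5, 1 and 2 °C/min, using 5 rad/s. A lone fast run can read low, perhaps because the probe lags the liquid.
2. Reload each time, as associated chains separate slowly.
3. Graph onset against rate and record the slow-rate plateau, where heating speed no longer matters. Without a plateau, go slower.
4. Verify the offset's direction with a thermocouple in the solution, because reports from different labs conflict.
5. Label the G′ rise "pre-gel onset", since gelation and cloudiness may both come later.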